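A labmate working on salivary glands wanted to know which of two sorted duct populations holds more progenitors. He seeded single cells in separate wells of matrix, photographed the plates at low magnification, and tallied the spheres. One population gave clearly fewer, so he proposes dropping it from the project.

Tallying spheres is customary, but it overlooks progenitors whose clones remain tiny, so the rejected population may have just as many. He should dissociate each well, seemingly vacant ones too, and replate it separately in a colony assay that supports both populations. The share of wells yielding colonies gives frequency. Colonies divided by the fraction plated gives each clone's output, which belongs in a separate column. Inspection can halve mammary luminal estimates, but that factor may not carry over to salivary cells. His own vacant-looking wells will reveal the shortfall.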